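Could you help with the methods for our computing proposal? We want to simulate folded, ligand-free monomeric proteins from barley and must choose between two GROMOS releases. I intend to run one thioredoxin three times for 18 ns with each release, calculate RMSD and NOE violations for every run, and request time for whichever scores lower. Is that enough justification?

Broaden the pilot first. In runs like these, structural scores depend more on the protein, and even the starting velocities, than on the release. Thioredoxin replicates cannot reveal variation between proteins.

Take about five dissimilar monomers with NMR data and run each in triplicate under matching conditions. Within each protein, subtract one release's RMSD, hydrogen bonding, surface area, secondary structure and NOE violations from the other's.

Where the preference differs among proteins, a larger panel may help. Fit a mixed-effects model with release fixed and protein and nested replicate random. Conflicts between metrics persist in large panels, so report their effect sizes.

Score NOEs per run and over all analyzed frames together, using R = ⟨r^−3⟩^(−1/3) for proton separation r. Separate scoring inflates violations when runs visit different conformations. Inspect the largest violations too: a pattern matching swapped ring hydrogens probably indicates misassignment. Rescore those as ambiguous, with pseudoatom corrections, for both releases, and show both versions.

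Request the five-protein pilot now, and name a provisional release only if it leads across proteins and metrics.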